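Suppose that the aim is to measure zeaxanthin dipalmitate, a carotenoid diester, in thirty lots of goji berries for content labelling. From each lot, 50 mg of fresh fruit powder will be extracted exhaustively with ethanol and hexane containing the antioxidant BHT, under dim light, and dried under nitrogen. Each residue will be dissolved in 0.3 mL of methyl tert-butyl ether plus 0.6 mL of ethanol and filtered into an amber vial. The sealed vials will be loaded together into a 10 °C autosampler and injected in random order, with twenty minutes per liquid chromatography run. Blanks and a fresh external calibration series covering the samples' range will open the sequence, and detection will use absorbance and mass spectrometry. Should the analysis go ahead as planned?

Carotenoids oxidise and isomerise readily, but BHT, dim light, nitrogen and cool amber vials should keep those losses small. The ester bonds should also survive, since exchange with ethanol is very slow in the cold without a catalyst. Methyl tert-butyl ether is volatile, though sealed vials at 10 °C should lose too little to concentrate the samples appreciably.

Staying dissolved is another matter. Zeaxanthin dipalmitate has a long, rigid hydrocarbon core with both hydroxyls capped by sixteen-carbon fatty acids. It dissolves well in the ether and poorly in ethanol, which makes up two thirds of this solvent. Goji is also very rich in it. If I assume roughly 0.5 to 2 mg per gram, 50 mg gives 25 to 100 µg in 0.9 mL, or about 30 to 110 µg/mL, alongside other fruit lipids. That might dissolve at room temperature and pass the filter, yet become supersaturated on cooling and slowly deposit on the glass. The needle would then sample only what remained in solution.

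Thirty runs at twenty minutes take ten hours, plus blanks and standards, which leaves ample time for crystals to form. Later and richer lots would be most likely to read low. Random order would scatter that error among the lots without removing it, and each label needs its own correct value. The standards run first, while fresh, so calibration could look excellent. Absorbance and mass spectrometry would also agree, because both see the same depleted injection, with no degradation peaks to give warning.

I would hold the full sequence for now. I am not certain precipitation will occur, but it is a credible risk that this plan would miss. First, inject a rich extract immediately and repeatedly over at least twelve hours at 10 °C, checking whether any lost signal returns on warming and mixing. If the signal falls, keep the residues dry and frozen under nitrogen, and dissolve and filter each one just before its injection.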